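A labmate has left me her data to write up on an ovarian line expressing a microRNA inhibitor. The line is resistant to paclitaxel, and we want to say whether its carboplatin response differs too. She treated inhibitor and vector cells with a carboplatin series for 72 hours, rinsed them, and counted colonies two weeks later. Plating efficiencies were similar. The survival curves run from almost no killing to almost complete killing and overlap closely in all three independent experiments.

I should report no detectable difference in clonogenic survival and go ahead with the standard analysis. A negative carboplatin result deserves suspicion when it comes from a stain or viability signal read at about three days. At that point, damaged cells may still be present and be counted as survivors, which could hide resistance.

Here, 72 hours was only the treatment period. The colonies were counted two weeks afterward, and a cell had to divide repeatedly to be scored. Cells that arrested and later died would not have formed colonies, so delayed death is already reflected in these numbers. I have no reason to hold up the manuscript for a five-day plate assay.

I will calculate surviving fraction as colonies divided by the product of cells seeded and that line's untreated plating efficiency. Then I will fit each experiment and give the inhibitor-to-vector IC50 ratio with its confidence interval. My sentence will read: "The inhibitor did not detectably alter colony formation measured two weeks after a 72-hour carboplatin treatment."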